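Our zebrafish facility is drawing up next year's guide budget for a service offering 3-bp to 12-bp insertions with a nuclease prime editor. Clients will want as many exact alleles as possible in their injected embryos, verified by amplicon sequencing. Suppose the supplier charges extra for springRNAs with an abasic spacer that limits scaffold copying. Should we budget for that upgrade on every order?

An injected embryo contains untouched alleles, exact insertions and faulty edits. Let e be edited reads over all reads, and p be exact reads over edited reads. Clients receive the yield, y = e × p, which is exact reads over all reads. For a job costing C and producing N embryos, cost per unit of exact editing is C/(N × y).

It follows that an upgrade pays only when it multiplies y by more than it multiplies C. The spacer removes scaffold products and can double p, but e then falls, leaving no detectable improvement in y. Budgeting from p would credit the surcharge with alleles that clients never receive.

A pegRNA with a short homology arm multiplies y several times over. I suspect that it does so by holding the second junction in register. At any similar job cost, it is much better value.

Budget for pegRNAs with 13–14 nt arms and 10–13 nt primer-binding sites, plus a matched springRNA and about ten individually sequenced embryos per guide at new targets. Strike the routine spacer surcharge from the budget.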